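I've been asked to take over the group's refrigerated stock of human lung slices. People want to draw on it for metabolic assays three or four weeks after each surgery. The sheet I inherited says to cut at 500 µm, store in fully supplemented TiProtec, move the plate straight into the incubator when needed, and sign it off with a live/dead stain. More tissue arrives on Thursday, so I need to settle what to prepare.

That wait changes my recipe, so I'll leave out deferoxamine and LK 614. These chelators cost little at two weeks, but slices stored and rewarmed in them can end up with half the activity of chelator-free slices by week three, and a fifth by week four. Our stain would pass them anyway, since their membranes stay intact.

The evidence is slim, so I'll keep some matched punches in the old recipe too. After four weeks and three hours of rewarming, Alamar Blue relative to each donor's baseline will decide which recipe stays.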